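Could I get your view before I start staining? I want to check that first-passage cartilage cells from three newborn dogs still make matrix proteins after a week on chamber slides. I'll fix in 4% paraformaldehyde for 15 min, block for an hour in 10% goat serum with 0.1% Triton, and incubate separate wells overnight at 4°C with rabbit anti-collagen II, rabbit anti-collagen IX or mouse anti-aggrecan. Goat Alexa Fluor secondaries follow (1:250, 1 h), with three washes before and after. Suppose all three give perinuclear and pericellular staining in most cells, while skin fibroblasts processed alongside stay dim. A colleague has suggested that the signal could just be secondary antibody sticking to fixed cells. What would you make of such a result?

I'd begin with what this staining method assumes. It suits thin layers of cultured cells, with accessible epitopes, modest autofluorescence and little tendency to capture antibodies. Intact cartilage can be awkward because dense matrix masks epitopes and fluoresces. First-passage cells after a week on slides have much less matrix, however, and are close to the material the method was designed for. Any masking would mainly weaken staining, so it would not explain a positive result.

Could the secondaries stick anyway? They would have to bind strongly to cartilage cells while sparing identically treated fibroblasts, despite 10% goat serum and washing, and both the anti-rabbit and anti-mouse reagents would have to do it. General stickiness of fixed cells should light up the fibroblasts too. Cartilage cells do have a distinctive proteoglycan coat, but it is strongly negatively charged, as are most Alexa dyes, so I see little reason for selective attraction. Nor would I expect appreciable Fc receptor binding in these cultures. A well without primary for each secondary would be a cheap direct answer for your colleague, and I expect it would be dim.

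I also wonder whether the staining could be old matrix carried over from the tissue. Isolation and passaging should remove most of that, and leftovers would poorly explain perinuclear signal in most cells. That location fits proteins passing through the endoplasmic reticulum and Golgi, while the pericellular signal fits their secretion and deposition.

With matched imaging settings, I would take your result as good evidence that most cells still make collagen II, collagen IX and aggrecan, which is quite plausible for newborn chondrocytes at first passage. Secondary sticking is an unlikely explanation. The staining would not show that production matches native cartilage, but it answers your question, and I would go ahead.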